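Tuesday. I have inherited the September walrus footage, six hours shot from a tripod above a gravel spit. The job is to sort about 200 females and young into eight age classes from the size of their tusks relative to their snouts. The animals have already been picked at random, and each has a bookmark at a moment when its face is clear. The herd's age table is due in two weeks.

I need to compare many frames around every bookmark and measure where the tusk lies most nearly perpendicular to the sightline. Even a convincing profile can hide tilt, which shortens the tusk and makes the animal seem younger. Something like a third of fine assignments could move, though the evidence is slim, so I'll score a subset both ways. Wherever I have only one frame, I'll use the steadier groups of 0–2, 3–5 and 6+ years, and warn that some adults probably still landed in the middle group.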